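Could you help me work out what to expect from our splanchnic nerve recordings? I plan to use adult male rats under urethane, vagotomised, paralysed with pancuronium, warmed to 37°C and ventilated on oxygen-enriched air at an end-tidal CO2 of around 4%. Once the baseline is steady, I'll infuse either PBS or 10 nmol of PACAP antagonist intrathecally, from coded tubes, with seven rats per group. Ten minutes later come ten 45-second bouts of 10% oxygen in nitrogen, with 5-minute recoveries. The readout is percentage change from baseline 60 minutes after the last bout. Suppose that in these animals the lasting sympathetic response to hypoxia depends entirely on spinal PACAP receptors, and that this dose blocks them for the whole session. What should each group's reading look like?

Let's start with what the electrode sees: summed splanchnic firing plus noise, which we can measure after death and subtract. An hour after the last bout, the immediate chemoreflex has long passed, so we are looking at lasting facilitation plus any drift in the preparation.

Could we get a rise with no facilitation at all? Accumulating CO2 or acidosis would stimulate sympathetic activity in both groups. But we control ventilation and monitor end-tidal CO2, and the oxygen-enriched recoveries limit any acid load. Mimicking a rise of tens of percent would take a substantial, sustained disturbance, which is unlikely here and would show in a final blood gas.

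We might also wonder whether the antagonist lowers resting activity and hides a rise. Resting sympathetic drive is largely glutamatergic, so we expect little shift, and the ten minutes before hypoxia should reveal one. Incomplete or fading blockade is excluded by your assumption.

So we expect the PBS group to remain clearly above baseline at 60 minutes, perhaps by 30 to 60% as a rough estimate, while the antagonist group should average near 0% change. The blocked rats may still show brisk bursts during each hypoxic bout, because the immediate reflex can run through other transmitters even when the lasting increase is abolished.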